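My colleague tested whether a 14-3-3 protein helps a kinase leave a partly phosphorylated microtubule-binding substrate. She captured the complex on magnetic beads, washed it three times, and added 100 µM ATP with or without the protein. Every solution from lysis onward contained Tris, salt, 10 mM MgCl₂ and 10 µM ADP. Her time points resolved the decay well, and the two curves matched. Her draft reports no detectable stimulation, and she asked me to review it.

A hasty review would wrongly dismiss her result as a washing artifact. That problem arises when nucleotide-free buffers drain ADP from a stalled kinase, allowing ATP to bypass regulated exchange. Her complex had ADP and magnesium available throughout, so a separate reloading step is unnecessary.

She should proceed normally by dividing retained kinase by bead-bound substrate, scaling to time zero, and comparing the fitted rates with their uncertainties. Her reading stands: this 14-3-3 protein does not detectably accelerate release under the conditions she used.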